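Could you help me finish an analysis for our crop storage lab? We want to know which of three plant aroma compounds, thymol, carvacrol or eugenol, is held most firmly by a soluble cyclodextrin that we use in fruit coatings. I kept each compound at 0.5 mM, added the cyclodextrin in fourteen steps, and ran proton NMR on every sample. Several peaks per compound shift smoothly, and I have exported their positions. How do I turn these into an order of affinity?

Your peaks move because each molecule hops rapidly between free and bound states, so every signal sits at a weighted average of two positions. Some protons experience a large change on binding and others hardly any. The latter often give extreme fitted constants, so picking one peak or averaging them all can put your compounds in the wrong order. Aim for one jointly fitted Kd per compound.

Begin by listing every resolved, nonexchanging proton, noting any regions hidden by cyclodextrin signals. Fit each separately to δ = δ₀ + Δδmax·f. Since Kd may be near your compound concentration P, use f = [S − √(S² − 4PL)]/(2P), where L is total cyclodextrin and S = P + L + Kd.

Look at whether each curve bends toward a plateau. A straight one fixes only Δδmax/Kd and cannot support a ranking. Expose fragile fits by repeating them several hundred times with new starting guesses and one random point removed. This understates the error, so use bootstrapping or repeat titrations for confidence intervals.

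Now make the comparison that matters most, by plotting each proton's log Kd against its greatest shift change. If the large, saturating shifts agree, fit that compound's curves simultaneously with a single Kd and separate δ₀ and Δδmax values. Rank by that constant and show the individual estimates too.

Suspect a real conflict if intervals for log Kd differences between those strong curves exclude zero, or if the joint fit misses them systematically. Check referencing, pH and metal contamination, then report apparent constants by proton if it remains. Two orientations in the cavity would not explain it, since competing 1:1 geometries should give every proton the same Kd.

Next, take about 10,000 draws from the bootstrap distributions, rank each, and tabulate how often each compound comes first, second or third. Repeat the ranking with every proton excluded in turn. Claim only the orders that hold throughout, and name the proton behind any reversal.

Support for pooling comes from proteins and from cyclodextrin–drug complexes at roughly 0.1–1 mM. Your system resembles the latter, but verify the order by another technique before reformulating the coating.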